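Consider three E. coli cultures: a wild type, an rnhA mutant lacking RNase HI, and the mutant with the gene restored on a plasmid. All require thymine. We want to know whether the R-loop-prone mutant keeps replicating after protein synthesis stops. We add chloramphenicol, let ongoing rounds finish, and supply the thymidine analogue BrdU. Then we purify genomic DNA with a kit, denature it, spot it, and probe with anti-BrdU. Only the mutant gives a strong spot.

Can we take that pattern at face value? Ask what else in the tube could bind the antibody. Had we probed these preparations with S9.6 to detect hybrids, we would have a real concern. Double-stranded RNA can escape a kit's RNase A, bind S9.6, and come and go with the very defect we are studying. We would have to clear it from all three samples with RNase III and then measure what RNase H takes away.

But look at our probe. It recognizes BrdU, which the cells build into newly made DNA. Leftover RNA carries no such label, however much of it there is and however it folds. Digesting it would answer no question we have.

So we proceed in the ordinary way. We load equal amounts of DNA, subtract the signal from unlabeled cultures, use dilutions to stay within the linear range, and repeat with independent cultures. A stronger spot means more BrdU incorporation. We conclude that the mutant continues making DNA, and complementation ties that behavior to the missing RNase HI.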